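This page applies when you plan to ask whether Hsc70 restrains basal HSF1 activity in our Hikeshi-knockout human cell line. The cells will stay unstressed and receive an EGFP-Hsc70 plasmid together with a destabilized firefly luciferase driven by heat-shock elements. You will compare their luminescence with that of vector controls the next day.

1. Give Hsc70 a nuclear localization signal (NLS). Hikeshi normally imports it, and in HeLa knockouts the NLS version strongly lowers the signal.
2. Titrate untargeted and export-tagged versions alongside to control for location. Expect both to raise it.
3. Measure HSPA1A and DNAJB1 by qPCR. Luciferase is an HSP70 client, so extra light might mean either steadier enzyme or more transcription.
4. Compare the readouts. Unchanged transcripts in dimmer NLS wells should change your mind about repression. If both fall, conclude that nuclear Hsc70 represses HSF1.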